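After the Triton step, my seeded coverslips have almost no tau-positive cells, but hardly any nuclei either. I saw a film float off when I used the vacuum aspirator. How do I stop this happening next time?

That film was almost certainly your neurons. Mature cultures form a connected sheet that suction can peel off whole, especially after detergent. With the nuclei gone too, these coverslips can't tell you whether seeding worked.

I would make these changes, in order of importance:

1. Stop using the vacuum. Tilt the plate and remove liquid slowly from the edge with a P1000, leaving enough to cover the cells. Add solutions down the wall, one well at a time, and skip the shaker.

2. Fix before adding Triton if you can. Use fresh 4% paraformaldehyde with 4% sucrose in PBS for 15 minutes at room temperature, then 0.1% Triton for 5 to 10 minutes. For washes before fixation, use warm PBS containing calcium and magnesium.

3. If the Triton is there to extract soluble tau, add it with the fixative, because unfixed, extracted cells barely hold on. A common version is 4% paraformaldehyde with 1% Triton for 15 minutes. Ice-cold methanol for 10 to 15 minutes is an alternative that also removes much of the soluble tau, but check that it suits your antibodies and any fluorescent proteins.

4. If the sheet is already lifting at the edges before staining, improve adhesion. Use acid-washed glass coated overnight with 0.1 mg/mL poly-D-lysine, rinse well, and consider adding laminin. Polyethyleneimine is worth trying for long cultures, as is a lower plating density.

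Before risking another experiment, try the gentler method on a spare seeded and an unseeded coverslip, checking under phase after every exchange to see where any loss occurs. If only the seeded cultures are sparse or peeling before you start, suspect toxicity and lower the fibril dose or fix earlier.

Should they still lift, grow them in glass-bottomed or imaging plastic plates, which avoids handling coverslips, and use repeated half-volume exchanges. Include DAPI and one conventionally fixed sister well each time, so you can distinguish cell loss from failed seeding.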